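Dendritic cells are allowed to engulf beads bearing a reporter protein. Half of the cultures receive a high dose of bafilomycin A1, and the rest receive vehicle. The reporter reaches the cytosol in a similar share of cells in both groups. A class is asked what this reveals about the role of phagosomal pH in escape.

1. How can this result arise?

Either acidity is unnecessary, or bafilomycin left enough to allow escape.

2. What may the class conclude?

At most, escape does not require strong acidification.

3. What would justify saying more?

Findings vary between systems, so check with pHrodo beads throughout the chase, calculating residual response as (drug − start)/(vehicle − start). Retest escape alongside continuous ammonium chloride at the lowest dose that flattens the signal. Persistence under both, with verified neutralisation, supports independence. Inhibition by the base alone is only suggestive, because it also alters trafficking.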